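Seeing no DNA-unwinding enzyme on a worm embryo's mitotic chromosomes, even with its removal blocked, a hasty reader concludes that it never assembled. It may instead have assembled, stayed inactive and disappeared, possibly through instability.

Monkey blood cells can be misjudged too. Their interferon is stained after secretion is stopped, and if that is done late, a short burst has already escaped. Both errors confuse "no longer" with "never".

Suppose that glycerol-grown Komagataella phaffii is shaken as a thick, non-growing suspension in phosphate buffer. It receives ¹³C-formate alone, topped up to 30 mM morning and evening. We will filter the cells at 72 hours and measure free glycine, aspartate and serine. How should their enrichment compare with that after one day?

Again, something impermanent is being inspected long after it forms, which allows time for it to vanish.

| System | Early evidence | Late view | False verdict |
|---|---|---|---|
| Worm | Bound enzyme | Mitosis | No assembly |
| Monkey | Interferon | Delayed block | No response |
| Yeast | Labelled pools | 72 hours | Negligible assimilation |

The comparison raises the suspicion, but the timing is particular to this yeast. Expect lower enrichment in all three amino acids despite the top-ups, probably because energy runs short and unlabelled biomass carbon dilutes them.

Collect the cells at roughly 24 hours, while they still use formate. Track its consumption morning and evening, and collect sooner if it slows abruptly. Keep a 72-hour portion only to learn how much label is lost.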